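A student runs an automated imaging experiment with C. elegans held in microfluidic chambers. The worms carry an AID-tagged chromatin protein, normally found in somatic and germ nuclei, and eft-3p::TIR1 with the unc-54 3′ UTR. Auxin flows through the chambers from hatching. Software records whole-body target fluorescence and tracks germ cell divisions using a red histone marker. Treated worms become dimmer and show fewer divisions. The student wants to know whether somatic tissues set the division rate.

**Question 1. Do these recordings demonstrate somatic control?**

They do not. This nominally somatic driver can also strip a target from germ cells, which could itself slow division. Whole-body fluorescence does not separate the two compartments. Evidence is limited and differs between labs, so the student must test for germline loss in the device.

**Question 2. What should the software measure?**

It should locate the gonad's middle plane with the red marker and average target signal in about three distal regions. The retained fraction equals (test − background)/(reference − background). Background worms have the driver and marker but no tagged target, and reference worms have the tag without TIR1. Each driver needs measuring under the actual flow regimen and without auxin.

**Question 3. Which comparison locates the action?**

The student should compare sun-1p::TIR1 in the germ line with ges-1p::TIR1 in the intestine or lim-7p::TIR1 in the sheath. Slower division with sun-1p indicates a germline role. Slower division after somatic depletion, with germline protein measurably preserved, establishes action from outside.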